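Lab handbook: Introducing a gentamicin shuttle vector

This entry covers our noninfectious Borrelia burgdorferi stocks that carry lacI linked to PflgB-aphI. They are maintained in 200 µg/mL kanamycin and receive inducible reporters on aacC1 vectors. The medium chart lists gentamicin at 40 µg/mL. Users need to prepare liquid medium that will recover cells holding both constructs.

1. Plan on at least 80 µg/mL gentamicin, with kanamycin unchanged. The resident cassette can move the gentamicin minimum inhibitory concentration (MIC) from about 20 to 80 µg/mL, so the chart's dose can admit untransformed cells.
2. Before transformation, titrate your actual recipient beside unmarked and aacC1 controls. Unmarked cells alone would hide the protection.
3. Prepare duplicate twofold dilutions, combining 100 µL of double-strength drug with 100 µL of culture at 20,000 cells/mL. Cover final doses of 10 to 640 µg/mL to span the expected range.
4. After at least four days at 34°C in 5% CO2, inspect five or more dark-field views per well. Any motile spirochete counts as growth.
5. Check color several days later to catch slow growth. The MIC is the lowest dose remaining red without motile cells.
6. Select at or above the recipient's MIC and well below the aacC1 control's. Doubling the recipient's MIC allows for larger inocula, although this margin is unvalidated.
7. Maintain an equally dense no-DNA culture throughout to reveal breakthrough, and verify candidates by PCR.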